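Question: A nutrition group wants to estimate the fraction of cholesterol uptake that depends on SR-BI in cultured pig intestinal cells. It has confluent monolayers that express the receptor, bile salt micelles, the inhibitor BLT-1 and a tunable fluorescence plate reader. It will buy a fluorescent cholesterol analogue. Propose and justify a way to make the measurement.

Model answer: The measurement relies on a chemically altered version of a small molecule to report on the original. Any appended group may block normal contacts or permit new ones, even though the molecule remains easy to detect. For example, a tag joined directly to a light-driven ion pump can eliminate its current in frog eggs, so that a functional pump appears inactive.

Here the appended group is the fluorophore, and the vulnerable contacts are with the micelle and receptor. An analogue that enters independently of them would make the receptor's share look too small. In Caco-2 cells, 22-NBD-cholesterol can obscure SR-BI activity entirely, probably for this reason, although BLT-1 removes over 60% of 21-methylpyrenyl-cholesterol uptake. Replication cannot correct such a bias. Evidence from other laboratories is mixed, and the effect must be tested in pig cells.

The group should make the pyrene analogue its candidate tracer and compare it with NBD. It should supply each at 5 µM in lipid mixtures with 2 or 5 mM taurocholate, where a carrier-dependent probe should rise steeply at the higher concentration. NBD should count as a passive comparator only after ezetimibe and knockdown tests. Finally, the group should pilot 10 µM BLT-1 with both probes and estimate the fraction from the responsive one.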